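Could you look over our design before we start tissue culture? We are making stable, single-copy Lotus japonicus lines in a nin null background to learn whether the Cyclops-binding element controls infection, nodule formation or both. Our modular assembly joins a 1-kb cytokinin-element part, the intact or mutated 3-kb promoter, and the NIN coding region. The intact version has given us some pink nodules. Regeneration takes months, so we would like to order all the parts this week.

Replace the 1-kb part with about 5 kb: the 472-bp core, roughly 2.4 kb upstream and 2.2 kb downstream. A closely trimmed enhancer can give pink nodules yet be so marginal that mutating the element also abolishes organogenesis, which the longer fragment supports without it. Stable integration will not restore the missing flanks. This size rests on limited hairy root evidence, so check that your intact lines approach wild type for infection threads and nodules separately. Then score the mutant lines, counting uninfected nodules as successful organogenesis.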